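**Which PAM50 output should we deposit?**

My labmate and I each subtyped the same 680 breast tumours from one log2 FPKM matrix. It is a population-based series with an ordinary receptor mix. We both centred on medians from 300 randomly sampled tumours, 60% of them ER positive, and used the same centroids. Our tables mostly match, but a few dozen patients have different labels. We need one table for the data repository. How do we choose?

Neither table has the better claim. Around 5% disagreement is normal, because you sampled different tumours and a tiny change in the medians pushes borderline patients to their runner-up centroid. Sharing a seed would merely freeze one arbitrary answer.

Each of you should instead rebuild the centre from your current labels:

```
X = original log2 matrix, all 680 tumours
M[g,k] = mean of X for gene g among tumours labelled k
ref[g] = sum of M[g,k] over the K subtypes / K
new label = centroid with top Spearman correlation to (X - ref)
```

What matters most is that all 680 go into M and that each subtype gets one equal vote in ref. Drop Normal-like from that vote if either table has hardly any.

You should now differ on only about one patient in a hundred. Verify this by comparing ten or so complete runs pairwise, and annotate the remaining switchers and close calls. Deposit ref too, noting that it needs matching FPKM processing. Applying it to RSEM values could change a sizeable share of labels.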